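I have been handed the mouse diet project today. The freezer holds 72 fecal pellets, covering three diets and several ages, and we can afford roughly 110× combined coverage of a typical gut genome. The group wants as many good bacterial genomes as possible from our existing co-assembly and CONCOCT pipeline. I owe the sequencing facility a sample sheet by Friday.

First I should cut the sheet to about twelve pellets spanning diets and ages, giving roughly 9× apiece. Submitting all 72 would leave 1.5×, and CONCOCT's log profiles would be warped by pseudocounts and chance reads. Each pellet keeps its own coverage column after co-assembly, because merging erases the contrasts that separate genomes. If the group needs every pellet, I'll fit a multinomial mixture to raw counts instead. Labs disagree about this penalty, so before ordering I'll simulate 12, 24 and 72 libraries at our budget and compare binning accuracy.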